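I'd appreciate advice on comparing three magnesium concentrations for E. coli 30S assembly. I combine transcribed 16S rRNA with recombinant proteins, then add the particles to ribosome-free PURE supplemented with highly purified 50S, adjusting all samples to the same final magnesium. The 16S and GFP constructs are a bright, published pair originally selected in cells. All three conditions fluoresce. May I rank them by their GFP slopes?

Yes, go ahead. Reporter output becomes ambiguous when native 30S subunits share the tube and translate a message intended for new ones. Reports on how much they do so are mixed, so such mixtures need their own check. Your mix starts without ribosomes and receives only 50S, leaving your particles as the only small subunits.

Keep the bright pair, since redesign could sacrifice signal for no benefit. Run replicates, confirm that the routine blank without 16S stays at background, subtract it, and compare slopes over the same linear interval.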